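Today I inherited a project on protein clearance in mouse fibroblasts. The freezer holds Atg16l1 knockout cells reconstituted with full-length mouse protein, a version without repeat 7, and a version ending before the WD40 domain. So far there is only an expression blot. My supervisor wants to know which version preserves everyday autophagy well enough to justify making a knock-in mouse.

The smallest edit looks safest, but I expect it to be the most damaging. All seven repeats build one closed propeller. Removing one can essentially eliminate canonical LC3 lipidation and prevent FIP200 binding without touching its site. Misfolding or steric interference might explain this, though neither is proven. Removing the entire domain leaves activity, but it can delay induction by hours and depress basal turnover.

These expectations come from limited work in human cells, and other labs find the domain largely dispensable for canonical autophagy. I must test them in our fibroblasts.

First, I will add the mouse equivalent of K490A, the better candidate if we want to impair only single-membrane lipidation. I will match expression across stable lines, include the knockout, and confirm that full-length rescue behaves like parental cells, since overexpression can inhibit autophagy.

Second, I will sample starvation and Torin1 treatments at 0, 1, 3, 6 and 12 hours, extending Torin1 to 24 hours, and blot for LC3 and p62. Flux equals loading-normalized LC3-II with bafilomycin minus loading-normalized LC3-II without it. Early points expose a lag, and late points separate slow from inactive protein.

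Third, I will measure basal degradation, which matters most for this decision. I will label with azidohomoalanine for 18 hours, chase out short-lived proteins for two hours, and read the remaining signal 12 hours later. More signal means less breakdown. I will compare untreated lines directly, because setting each baseline to one would hide the difference I need.

Finally, I will pull down ATG16L1 before and after induction and probe for FIP200, WIPI2 and ATG5. Losing either of the first two while keeping ATG5 would point to recruitment trouble. If the repeat 7 mutant does worse than the truncation, I will suspect the leftover propeller before crediting that repeat with a special function.

I will recommend an allele only if both its timing and resting turnover resemble the full-length rescue.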